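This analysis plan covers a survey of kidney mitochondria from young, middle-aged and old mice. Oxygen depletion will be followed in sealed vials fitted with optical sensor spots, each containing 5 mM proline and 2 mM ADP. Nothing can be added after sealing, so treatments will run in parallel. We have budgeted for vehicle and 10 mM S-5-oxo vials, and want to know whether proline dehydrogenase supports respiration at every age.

Each preparation will need three more vials, containing 2, 5 or 10 mM tetrahydro-2-furoic acid (THFA) with identical proline. We will calculate fractional inhibition as 1 − (treated rate ÷ vehicle rate) and infer enzyme involvement when it rises with THFA dose.

The budgeted comparison alone could give a false negative at every age. Mouse kidney respiration scarcely responds to 10 mM S-5-oxo, although liver respiration does, whereas THFA inhibits both. S-5-oxo resistance will therefore never be scored as enzyme absence. As this pattern lacks broad replication, pilot vials will check both inhibitors against both tissues.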